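When scoring cardiotoxin injury in mouse muscle, people usually count any fibre containing immunoglobulin (Ig) as necrotic, especially if its dystrophin is displaced. In Atg16L1 hypomorphic mice, which have reduced autophagy, that rule can mislead. Three days after injury, most fibres outside the lesion contain Ig yet have normal size and shape, peripheral nuclei and no surrounding infiltrate. By day 6, the corresponding region shows no Ig inside its fibres. This pattern rests on unquantified images. It points to survival, although indirectly, because sections from different animals cannot follow individual fibres.

Dystrophin staining does not separate these leaky fibres from necrotic ones. At day 3, both stain internally for dystrophin and nNOS. Include a secondary-only control, since endogenous Ig could contribute to that signal. By day 6, both proteins are back at the sarcolemma in the leaky region, at levels below wild-type.

The leakiness goes with the Atg16L1 genotype. One untested explanation is that reduced autophagy weakens the sarcolemma, so low toxin concentrations make fibres permeable without a lethal rise in calcium. Slower resealing or slower Ig degradation could look the same, but the scoring advice holds either way.

The effect is known in the tibialis anterior of eight-week-old male Atg16L1 hypomorphs. Injured wild-types show no leaky zone at day 3, so conventional counting still suits them. Whether it extends to other autophagy defects, injuries, muscles, ages or females isn't established, so check before assuming it is absent.

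In every group, inspect whole day-3 sections stained for Ig and nuclei. Start by scoring Ig-positive fibres as leaky if they have normal size and shape, peripheral nuclei and no surrounding infiltrate. Keep counting damaged fibres within the infiltrated lesion, expecting about five times the wild-type density in mutants. If you find leaky fibres and need to quantify them, first try scoring whole sections blind, setting thresholds from each group's uninjured controls and reporting leaky and necrotic percentages separately. The accuracy of that procedure isn't established.

To tell whether the classification is working, start with the corresponding region in a second cohort at day 6. Full-sized, Ig-negative fibres with peripheral nuclei and sarcolemmal dystrophin support survival. Small, centrally nucleated fibres suggest replacement only if they exceed those in uninjured mutants, whose muscles can already contain them. Confirm regeneration with embryonic myosin staining.

If day-3 sections show no normal-looking Ig-positive fibres outside the lesion, count conventionally. If they do, count those fibres separately, keeping them out of the necrotic total if the region is intact at day 6 and adding them if it has been replaced.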